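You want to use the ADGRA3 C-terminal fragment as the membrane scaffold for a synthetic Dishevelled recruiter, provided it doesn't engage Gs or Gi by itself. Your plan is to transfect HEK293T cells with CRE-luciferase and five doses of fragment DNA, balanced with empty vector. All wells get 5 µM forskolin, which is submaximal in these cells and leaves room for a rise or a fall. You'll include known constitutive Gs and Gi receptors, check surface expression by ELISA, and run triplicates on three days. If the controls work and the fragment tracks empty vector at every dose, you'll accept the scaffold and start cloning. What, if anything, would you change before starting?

You will be accepting the scaffold on a negative result, so what matters is how an active fragment could still look like empty vector. A saturated reporter is unlikely, because your forskolin dose leaves room in both directions. The constitutive receptors will show that each pathway is detectable, and the ELISA will catch a fragment that never reaches the surface. Balanced DNA and three separate days deal reasonably with transfection variation.

Those controls each push cAMP in one direction, however, and your fragment need not. Gs stimulates adenylyl cyclase, Gi inhibits it, and the reporter sees only the net effect. Adhesion receptor fragments can be constitutively active, and a single receptor can couple to both proteins. With forskolin making both effects visible in the same well, modest stimulation and modest inhibition could add up to a flat line.

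The five doses might seem to protect you, since cancellation would have to hold throughout. But both activities come from the same protein and could grow together as expression rises. They would only need to balance within your assay noise, which is plausible if both are weak. More replicates would not separate them.

That would matter for your recruiter, because a scaffold engaging both proteins fails your requirement even when cAMP stays level. It would still release Gβγ, and the balance could shift in another cell type. Disabling one side resolves the ambiguity. Pertussis toxin uncouples Gi from receptors, so any concealed Gs activity should then appear as a dose-dependent rise.

I would add one matched arm treated overnight with pertussis toxin, keeping the same doses and forskolin and comparing it with toxin-treated empty vector. Confirm that the toxin abolishes the suppression caused by your Gi control, and start cloning only if the fragment tracks empty vector in both arms. Dual coupling is a risk rather than something I know this fragment does, but I am confident that your current design cannot exclude it.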